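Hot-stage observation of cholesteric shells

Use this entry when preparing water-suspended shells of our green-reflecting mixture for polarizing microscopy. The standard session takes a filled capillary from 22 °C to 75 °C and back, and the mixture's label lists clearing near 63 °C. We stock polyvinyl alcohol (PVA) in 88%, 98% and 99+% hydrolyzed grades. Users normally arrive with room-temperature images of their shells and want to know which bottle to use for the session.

A quick check made only during heating would wrongly approve the 88% grade. At 5 wt%, its shells can reach the isotropic phase intact and burst seconds after reentering the cholesteric phase.

1. Measure your batch's clearing onset, because crossing it determines the choice. Reserve 88% PVA for work that stays below it.

2. For the standard session, put 5 wt% of 98% or 99+% PVA in both aqueous phases. Hydrolysis is what matters most, and longer chains are no substitute.

3. Dissolve the powder at about 90–95 °C, since these grades dissolve poorly in cool water.

4. Pick 99+% if anchoring must remain tangential until clearing, because 98% allows a few focal conic domains on the thin side.

5. Rehearse with an aliquot, nearing the transition at about 0.3 K/min. Start the camera before cooling and count shells around each cycle. This guidance rests on qualitative observations of related mixtures, and survival over multiple cycles is unconfirmed.

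6. Keep uncleared shells for reflection measurements, because even survivors come back with a persistent, irregular fan texture.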